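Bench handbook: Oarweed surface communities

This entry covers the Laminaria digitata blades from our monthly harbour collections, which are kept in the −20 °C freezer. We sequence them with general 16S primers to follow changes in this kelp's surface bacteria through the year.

1. Shake 1.5–5 g of thawed blade in sterile phosphate-buffered saline with 1% BFR Peroxyvir (two hours, 25 °C, 180 rpm). Its detergents and enzymes detach bacteria, whereas swabbing releases host chloroplast DNA that wastes reads.
2. Spin out algal debris (300 × g, 15 minutes).
3. Pellet bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C).
4. Use QIAamp Fast DNA Stool, accepting low yields, because removing inhibitors matters more. Bead-beating kits can add chloroplast reads.
5. Pilot triplicates with blanks, since validation is limited.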